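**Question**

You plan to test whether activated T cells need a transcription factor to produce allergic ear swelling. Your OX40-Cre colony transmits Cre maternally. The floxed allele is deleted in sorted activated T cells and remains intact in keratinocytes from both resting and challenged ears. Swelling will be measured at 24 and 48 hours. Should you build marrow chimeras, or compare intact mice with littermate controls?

**Model answer**

Using one marker to target cells in a complex tissue invites misattribution. Beads for astrocytes, for instance, also collect myelin-lineage cells from young mouse brain, probably through a shared antigen. OX40-Cre is similarly active in epidermis and hair follicles, so skin studies ordinarily need Cre-negative hosts to separate keratinocyte effects from T cell effects.

That confusion requires keratinocytes to lose the gene under study. Floxed alleles differ in their sensitivity to Cre, and this one stays intact in keratinocytes, even after challenge. Chimeras would add irradiation and two to three months of waiting to remove a deletion that isn't there. Use intact mice and their littermates, challenge them together, and compare swelling at both times as usual.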